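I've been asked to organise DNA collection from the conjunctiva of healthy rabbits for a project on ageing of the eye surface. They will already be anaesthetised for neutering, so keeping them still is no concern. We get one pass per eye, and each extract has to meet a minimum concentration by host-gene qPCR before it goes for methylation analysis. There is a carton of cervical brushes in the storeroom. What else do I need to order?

I should order small flocked swabs. Those brushes look productive, but scraping only loosens cells. The tip must also reach the mucosa, hold the cells and give them up during extraction. In healthy cats, even anaesthetised ones, the soft swab can recover around five times more DNA.

Rabbits may differ, so I'll try both devices on each pilot animal, randomising eyes and extracting identically. I'll average brush Ct minus swab Ct across animals. With perfect doubling, two raised to that average gives the swab-to-brush yield ratio, and I'll choose on that basis.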